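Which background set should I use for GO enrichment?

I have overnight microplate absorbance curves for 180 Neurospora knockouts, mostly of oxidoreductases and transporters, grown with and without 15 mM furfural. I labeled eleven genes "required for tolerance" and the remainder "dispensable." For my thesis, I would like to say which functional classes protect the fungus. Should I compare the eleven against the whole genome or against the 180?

An enrichment run now could count protective genes as dispensable, because knockouts with normal absorbance curves can be plainly furfural-sensitive on agar. Use the 180 as background, but rebuild the labels first. Assay all of them in wells and on agar, adding 30 and 60 mM. Record germination, lag, endpoint inhibition and colony extension individually, each relative to untreated cultures and wild type. Any reproducible excess sensitivity makes a hit. Evidence for such misses is slim, so check how many labels change before interpreting functional classes.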